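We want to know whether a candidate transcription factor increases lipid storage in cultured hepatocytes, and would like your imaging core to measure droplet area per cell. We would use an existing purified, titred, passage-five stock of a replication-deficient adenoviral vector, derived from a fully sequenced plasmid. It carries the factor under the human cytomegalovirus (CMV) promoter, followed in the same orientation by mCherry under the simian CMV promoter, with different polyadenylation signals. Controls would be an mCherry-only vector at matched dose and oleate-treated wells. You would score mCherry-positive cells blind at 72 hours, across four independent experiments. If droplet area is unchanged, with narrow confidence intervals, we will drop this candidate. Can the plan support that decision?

Dropping the candidate requires that the scored cells contained the factor and that extra lipid would have been detected. The second condition is well covered. Oleate shows that the cells can store more lipid and that imaging detects it, the matched vector controls for infection and mCherry, and blind scoring across four experiments should give a credible interval. Seventy-two hours is a reasonable window for a transcriptional effect.

The first condition rests on mCherry, which has its own promoter. A red cell shows that the reporter cassette arrived, so the question is whether the factor necessarily came with it. Sequencing establishes that it did in the plasmid. Since then, however, the genome has replicated through five passages in packaging cells, where adenovirus recombines readily.

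The human and simian CMV promoters are not identical, which lowers that risk, but they are related and share short enhancer sequences. Here they lie in the same orientation on either side of the factor. Recombination between them would delete the factor and its polyadenylation signal, leaving a hybrid promoter driving mCherry. Using different polyadenylation signals does not prevent this. Even a rare deletion could spread over five passages if expressing the factor burdens the producer cells or slows virus production.

Nothing described would reveal it. Deleted particles would be expected to survive purification, count towards the titre and turn hepatocytes red. They would effectively be the control vector, and all four experiments would draw on the same stock. The result could be a precise, reproducible absence of effect from cells that mostly never received the factor. The stock may be intact, but this failure would produce exactly the result on which the candidate is to be discarded.

As written, the plan cannot support that decision, and I would make it conditional on two checks. First, analyse DNA from the actual passage-five stock by PCR across both cassettes, sequencing the products and rederiving the virus if deleted genomes are substantial. Second, confirm by immunostaining that most mCherry-positive hepatocytes have nuclear factor above control levels. If both pass, proceed with the imaging and treat unchanged droplet area as grounds to drop the candidate.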